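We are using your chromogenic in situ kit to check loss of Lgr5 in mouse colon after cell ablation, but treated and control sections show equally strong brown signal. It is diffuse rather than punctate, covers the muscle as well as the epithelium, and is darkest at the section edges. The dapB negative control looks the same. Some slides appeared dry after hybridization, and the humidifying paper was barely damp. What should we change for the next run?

The likeliest cause is that the sections dried during hybridization or amplification. Drying makes reagents stick nonspecifically, giving diffuse brown staining that is strongest at the edges. Because dapB looks the same, this run cannot tell you whether Lgr5 was lost.

Next time, soak the humidifying paper with distilled water, prewarm the closed tray for 30 minutes at the hybridization temperature, usually 40°C, and check that it seals and sits level. Let the hydrophobic barrier dry fully, cover each section generously, and handle one slide at a time, adding reagent immediately after flicking off the wash. Keep waiting slides in buffer, and use fresh buffer with gentle agitation for each wash.

Before using more experimental sections, run untreated colon with dapB, a positive control such as Ppib, and Lgr5. You want an almost blank dapB, clear Ppib dots, and Lgr5 dots at the crypt bases. Include one section that gets only pretreatment and DAB.

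If that last section turns brown, endogenous peroxidase is contributing, so use fresh peroxide block, typically for 10 minutes. If it is clean but dapB stays brown despite good humidity, check the washes and make sure amplification and DAB times have not overrun. Should background persist, try a short series of retrieval and protease times on freshly cut sections, and send us the control images and fixation details.

Once the controls pass, stain treated and control tissue together and count dots per crypt base in about 20 well-oriented crypts per mouse. Colonic Lgr5 is fairly sparse, so keep the hematoxylin light.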